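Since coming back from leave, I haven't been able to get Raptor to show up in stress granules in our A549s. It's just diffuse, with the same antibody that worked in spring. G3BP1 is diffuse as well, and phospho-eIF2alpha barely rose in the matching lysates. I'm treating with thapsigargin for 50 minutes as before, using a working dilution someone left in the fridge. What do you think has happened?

My best bet is that the thapsigargin in the fridge has lost its activity. Diffuse G3BP1 means the granules never formed, and the weak phospho-eIF2alpha response says the cells were barely stressed. Raptor had nowhere to go, so there's no reason yet to suspect its antibody.

I'd consider the causes in this order:

1. The working dilution has deteriorated or isn't the concentration you think. Dilute thapsigargin keeps poorly in aqueous solution and sticks to plastic. Use a frozen DMSO stock or a new vial, and dilute into warm medium just before treating. Check your spring notes for the dose, with 1 µM a common starting point.
2. The cells are responding differently. Confluence, passage number and a new serum lot can all shift the response. Use cells at 60 to 70% confluence, fed the day before, and if necessary test for mycoplasma and thaw an earlier vial.
3. Something else is being added. Check that the medium and any pretreatments match spring's, particularly if you have inherited shared bottles.

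One experiment should separate these. Treat parallel wells for 50 minutes with vehicle, the fridge dilution, fresh thapsigargin and 0.5 mM sodium arsenite, which triggers eIF2alpha phosphorylation independently of ER stress. Stain for G3BP1 and Raptor, and blot matching lysates for phospho and total eIF2alpha, using fresh phosphatase inhibitors.

If fresh thapsigargin works and the old dilution doesn't, discard the old one and carry on. If only arsenite works, the cells can still make granules, so try a new thapsigargin vial with a short dose and time series. If neither works, go back to fresh cells and medium. Only if G3BP1 granules return while Raptor stays diffuse would I revisit fixation and try another Raptor aliquot.

Once it's working, freeze your own single-use aliquots at about 1 mM in DMSO at −20°C, and keep an arsenite coverslip in every run so that a failed induction is obvious immediately.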